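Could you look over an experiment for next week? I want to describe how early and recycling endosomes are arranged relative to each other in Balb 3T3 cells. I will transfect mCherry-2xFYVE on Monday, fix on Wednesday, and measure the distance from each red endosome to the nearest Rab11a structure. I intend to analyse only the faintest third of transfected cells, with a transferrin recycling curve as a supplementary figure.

By Wednesday your marker will have changed the arrangement you want to measure. Expressed 2xFYVE removes the central recycling compartment in this line and scatters Rab11a into peripheral spots. This takes PI3P binding, which presumably denies the lipid to the cell's own proteins. Faint cells lose their central transferrin receptor too, and release kinetics stay normal, so neither safeguard protects your distances.

Make next week a pilot. Transfect your probe, mCherry alone and the binding-defective double C215S version in parallel. Include your Monday-to-Wednesday schedule, along with an overnight transfection and a reduced DNA dose, which may or may not prove gentle enough.

Give every coverslip labelled transferrin for 45 minutes, then fix and stain Rab11a. On the confocal, take sections through the whole cell, since the cluster can sit under the nucleus. Score central transferrin and central Rab11a separately in a few dozen cells per condition, covering the full brightness range, and score untransfected neighbours too.

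Measure distances with the probe only under a condition that looks like all three controls. If none does, measure them between endogenous EEA1 and Rab11a in untransfected cells.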